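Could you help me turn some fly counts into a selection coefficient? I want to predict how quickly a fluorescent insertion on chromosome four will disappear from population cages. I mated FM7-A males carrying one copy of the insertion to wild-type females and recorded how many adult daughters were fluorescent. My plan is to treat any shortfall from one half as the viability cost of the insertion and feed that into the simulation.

Those counts cannot isolate the insertion's cost. FM7-A is an X;4 translocation, so each father's other fourth had to be the unmarked one carrying his essential X tip and rDNA. His fluorescent daughters normally lack that chromosome and have one X tip, whereas their sisters have two. This can depress survival even with a harmless insertion, and equal transmission to daughters is not assured either. Repeat the cross with normal-X fathers, bred from insertion and wild-type stocks never mixed with FM7-A, since its fourth can linger unseen. Base the simulation on those counts.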